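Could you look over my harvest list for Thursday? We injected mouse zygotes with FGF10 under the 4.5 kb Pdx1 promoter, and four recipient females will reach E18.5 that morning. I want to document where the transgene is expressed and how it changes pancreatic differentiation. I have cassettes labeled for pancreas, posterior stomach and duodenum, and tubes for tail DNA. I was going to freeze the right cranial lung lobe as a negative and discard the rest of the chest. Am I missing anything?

Keep every founder's entire lung, and expect about half to be malformed. Early lung expresses Pdx1 weakly, and FGF10 apparently keeps those cells going, along with the transgene. Because a lone lobe can be affected, photograph all five and split each between separately labeled RNA and histology samples. Watch for enlargement and widely spaced terminal branches. Confirm the source with transgene-specific RT-PCR and in situ hybridization at several depths, then co-stain for FGF10 and persistent PDX1. Take your negatives from nontransgenic littermates. If lung changes recur in independent founders, attribute them to the construct.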